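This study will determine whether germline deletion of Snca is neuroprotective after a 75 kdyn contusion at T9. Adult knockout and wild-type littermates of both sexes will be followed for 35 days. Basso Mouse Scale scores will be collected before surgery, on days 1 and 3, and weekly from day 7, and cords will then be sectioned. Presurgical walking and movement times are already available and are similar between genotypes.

Because weak dopamine drive may lower knockout scores despite better sparing, protection will be judged histologically. On days 7 and 14, both genotypes will be scored blind before and 15 minutes after randomized vehicle or the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally). Within-mouse changes will be tested for a genotype-by-treatment interaction. Transient, knockout-specific gains without increased movement over 10 minutes will be read as suggesting underdriven surviving circuits. This interpretation has limited validation and will not establish dopamine deficiency. Recovery curves will contain only drug-free scores.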